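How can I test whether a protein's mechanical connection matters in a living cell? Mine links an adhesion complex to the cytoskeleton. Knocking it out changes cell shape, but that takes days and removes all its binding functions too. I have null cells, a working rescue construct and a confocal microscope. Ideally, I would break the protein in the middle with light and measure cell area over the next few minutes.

Express it as two halves held together by AsLOV2-Zdk2. Although noncovalent, this pair withstands talin-like forces for minutes in the dark. The obvious alternative, PhoCl or PhoCl2c, may not release quickly despite tension, and the strong violet light can itself cause retraction.

At a site that tolerates insertions, end the first half with mCherry–AsLOV2 and begin the second with Zdk2–YPet. Use AsLOV2 V416L. Reconnection between flashes can hide the effect, and this variant rebinds slowly. Wild type is less dependable, and I427T rebinds too quickly.

Verify that rescue in darkness requires both halves. Track color separation and area with 514 and 561 nm light, since 488 nm opens the pair. Trigger release with repeated 458 nm pulses, initially around 3 mW/cm² with four scan iterations. A light-insensitive AsLOV2 version should ignore the same treatment.

Before believing a negative result, try closer pulses, external stress and another split site. Evidence extends to just two proteins in culture, and the pair may not suit permanent cuts or sustained forces around 20 pN.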